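When you activate PIEZO1 in human red cells with Yoda1, calcium rises and the cells change shape within minutes, so you might expect dehydration within half an hour. In RPMI/Albumax culture medium, however, 1 µM Yoda1 takes about 6 hours to dehydrate them detectably. Expect osmotic fragility curves to overlap vehicle for the first 3 hours or so, although smaller changes could escape detection. Jedi2 at 1 mM produces similarly delayed dehydration in this medium.

The delay holds for uninfected cells at 37 °C in RPMI with 0.5% Albumax, at 5% haematocrit after 24 hours of preculture. Early sampling is still right in saline containing 2 mM calcium, where 1 µM Yoda1 dehydrates cells within 30 minutes. The timing isn't established for higher doses, serum-containing medium, infected cells, PIEZO1 variants or Jedi2 in saline.

One guess is that RPMI's low calcium, 0.42 mM, limits activation of the calcium-dependent Gardos channel, slowing potassium and water loss. Alternatively, binding to Albumax or a higher haematocrit could leave less drug available, or preculturing the cells could blunt their response. Adding calcium therefore might not remove the delay.

Whatever the cause, include 6- and 24-hour samples, each with a matched DMSO control. These reveal dehydration that early sampling misses, seen as a shift of the fragility curve toward lower tonicity. They do not tell you how hydrated the cells were during an earlier functional assay, so keep a sample at that time too.

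Run a positive control as well. Give fresh, washed cells at 2.5% haematocrit 1 µM Yoda1 or DMSO for 30 minutes at 37 °C in 149 mM NaCl, 4 mM KCl, 2 mM CaCl2 and 2 mM HEPES, pH 7.4. A shift verifies your stock and assay, though not how much drug is available in medium.

To confirm a late shift, start by measuring pellet water, potassium and sodium. Weigh pellets before and after drying overnight at 80 °C, then measure the ions by flame spectroscopy. The confirmation is working if water content falls as the curves shift and potassium loss exceeds sodium gain.

Before relying on early samples alone, split your usual cell preparation at its working haematocrit among your medium, your medium raised to 2 mM calcium, and the saline. Measure fragility after 30 minutes with 1 µM Yoda1 or vehicle. If nothing shifts, including the positive control, check the drug and assay. If your ordinary medium gives a shift, sample early. If medium gives a shift only with added calcium, either supplement it or sample late. If only saline or the positive control gives a shift, keep the 6- and 24-hour samples.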